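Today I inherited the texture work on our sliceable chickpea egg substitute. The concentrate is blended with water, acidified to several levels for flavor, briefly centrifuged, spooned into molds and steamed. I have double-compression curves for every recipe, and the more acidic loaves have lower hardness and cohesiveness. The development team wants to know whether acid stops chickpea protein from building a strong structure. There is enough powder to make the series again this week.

Having to spoon the mix makes me wonder whether acid is gelling it before cooking. Even a feeble gel can keep its bubbles through a short spin, and steaming would merge them into cavities. A loaf with cavities crushes easily, however good the protein between them is, so these curves can't settle the question.

I'll remake the series and put each raw mix on the rheometer. A loss modulus below the storage modulus, G′, warns that it may hold air. After steaming, I'll find the linear strain range and compare G′ at 1 rad/s with a roughened plate. I'll also compress matching cores and photograph slices of every loaf.

Steady G′ with larger cavities and lower hardness and cohesiveness would point to defects. A fall in both G′ and hardness in solid loaves would make a weaker network plausible.

I'm borrowing this explanation from other pulses, where the evidence is visual and coarse aggregation may contribute. To check it, I'll degas before gently acidifying, then see whether the cavities diminish and hardness returns.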